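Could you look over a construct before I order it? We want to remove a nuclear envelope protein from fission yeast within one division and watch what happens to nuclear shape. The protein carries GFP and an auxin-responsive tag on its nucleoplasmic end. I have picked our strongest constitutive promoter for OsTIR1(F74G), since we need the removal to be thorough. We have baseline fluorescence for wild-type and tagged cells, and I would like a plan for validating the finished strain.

Order weak and moderate promoter versions too, and let the measurements choose. Maximum expression is not a safe default. In budding yeast, the moderate ADH1 promoter supplies ample receptor, whereas the very strong TDH3 promoter can increase degradation without auxin and leave more protein after treatment. That rests on a few targets and may not transfer to fission yeast, so you need your own comparison.

1. Integrate each version at the same locus in your tagged strain. Select promoters by their strength in your organism, since matching names do not guarantee matching output.
2. Measure wild-type background, B, and tagged cells lacking receptor, N.
3. Start with 0.5 µM adamantyl-auxin, and record fluorescence, F(t), at 0, 15, 30, 60, 90 and 120 minutes.
4. Calculate basal loss as 1 − (F(0) − B)/(N − B), and the surviving fraction as (F(t) − B)/(F(0) − B).
5. Keep the strain with the least protein at your imaging time, provided its basal loss is tolerable.

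Do not skip the receptor-free control. Without it, a strain that was already partly depleted can look perfectly normal.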